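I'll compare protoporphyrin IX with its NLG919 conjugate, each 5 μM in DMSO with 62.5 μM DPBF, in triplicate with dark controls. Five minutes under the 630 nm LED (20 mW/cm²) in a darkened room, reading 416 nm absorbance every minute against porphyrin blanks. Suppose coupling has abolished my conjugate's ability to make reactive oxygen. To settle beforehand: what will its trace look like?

My 416 nm reading follows intact DPBF, which loses its absorbance when singlet oxygen opens the furan ring. What else could lower it? DPBF bleaches readily under blue or ultraviolet light, but it has essentially no absorption at 630 nm, so the LED's 6 J/cm² should do very little directly. The room is darkened, and the dark controls will show any loss from the brief readings.

The porphyrin's Soret band also absorbs at 416 nm, so its fading could look like probe consumption. However, the blanks subtract that contribution, and a conjugate making no reactive oxygen should barely bleach in five minutes of weakly absorbed red light. Nor should it hide a fall: I roughly estimate a total absorbance near 2 in a 1 cm cell, which is high but readable on a good instrument.

So I expect the conjugate's trace to stay essentially flat at its starting absorbance, tracking its dark control with perhaps a few percent of drift. Illuminated free protoporphyrin IX should fall progressively over the five minutes, confirming that the lamp and probe work.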